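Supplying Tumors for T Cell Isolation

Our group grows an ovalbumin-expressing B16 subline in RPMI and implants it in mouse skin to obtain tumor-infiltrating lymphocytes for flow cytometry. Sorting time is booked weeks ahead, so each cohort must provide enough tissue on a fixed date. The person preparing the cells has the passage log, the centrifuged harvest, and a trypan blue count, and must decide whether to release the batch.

Batches are commonly released on viability, with dark pigment taken as normal. This can pass living cells that form tumors poorly. In B16F10, crowding produces black pellets and dendritic cells, while gray-to-white pellets give better tumors.

1. Split a thaw at 50–60% confluence and stay under 80% thereafter, because a sparse final dish may not undo earlier crowding. Add dishes to raise yield.
2. Photograph each pellet beside one from a sparse culture of our stock, because subline and medium both affect baseline color.
3. Note branching cells and darkened medium, since these also warn of overgrowth.
4. Match the photographs to tumor diameters on days 4 and 12 before rejecting batches on color alone. The B16F10 observation comes from one laboratory and may not transfer to our conditions.
5. Replace overgrown, blackened cultures from frozen stock whatever their viability, because they have already broken the density limit and dye cannot clear them.
6. Require at least 95% viability of the remaining batches, chill them, and inject within an hour, so that the intended live dose is delivered.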